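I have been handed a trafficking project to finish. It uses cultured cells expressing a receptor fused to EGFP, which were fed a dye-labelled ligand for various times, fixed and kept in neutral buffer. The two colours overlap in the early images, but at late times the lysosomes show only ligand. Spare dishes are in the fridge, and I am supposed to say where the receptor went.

EGFP can be present in a lysosome and give almost no light. Its fluorescent fraction is about 1/(1 + 10^(6 − pH)), or 3–9% at pH 4.5–5. I am tempted to think that fixation and neutral storage took care of this, but the tag can stay hidden through both. Residual acid is only a plausible explanation, and the evidence is slim, so I need a direct check.

I will give half the spare dishes 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, then image both halves in neutral buffer with matching acquisition and display settings. I must compare background-subtracted GFP using the same marker in each. If the dishes lack fixable dextran, I will prepare more with a one-hour pulse and six-hour chase, alongside no-ligand and untransfected controls.

Green signal that emerges would mean the tag was there all along. If none does, I will try anti-receptor staining and lysosomal protease inhibitors before arguing for separation, and write "not detected after permeabilization".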